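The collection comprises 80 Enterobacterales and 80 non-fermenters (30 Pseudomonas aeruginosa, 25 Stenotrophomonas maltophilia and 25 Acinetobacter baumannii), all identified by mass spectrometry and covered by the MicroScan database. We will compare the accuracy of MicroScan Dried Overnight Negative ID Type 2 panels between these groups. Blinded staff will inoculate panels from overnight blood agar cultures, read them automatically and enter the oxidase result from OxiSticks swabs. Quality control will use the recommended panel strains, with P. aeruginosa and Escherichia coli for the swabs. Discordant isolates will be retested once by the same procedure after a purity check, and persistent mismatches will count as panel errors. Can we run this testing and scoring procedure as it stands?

Several ordinary sources of unfairness are covered. All the species are in the database, staff are blinded, reading is automated, and purity checks address mixed cultures. Mass spectrometry is a reasonable reference for these organisms, and overnight blood agar growth avoids the dyes and acidity that can disturb oxidase testing on selective media.

The oxidase result, however, comes from a separate product and is fed into the identification. This works only if the swab gives the answer that the database expects for each species. For strongly positive P. aeruginosa and clearly negative Enterobacterales and A. baumannii, the choice of reagent should make little difference. S. maltophilia is less clear-cut. It is conventionally listed as oxidase-negative, but some isolates give weak or delayed positive reactions, depending on reagent, inoculum and reading time. A positive swab could therefore steer the software towards another non-fermenter even when every well had reacted correctly.

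The planned safeguards would not reveal this. P. aeruginosa and E. coli test the two extremes and would pass however the swabs behave with a borderline organism. Retesting by the same procedure would probably reproduce the result, which would then be scored as a panel error.

How often this would happen with these swabs is unknown, but it would fall on just one side of the comparison. S. maltophilia makes up 25 of the 80 non-fermenters, so five affected isolates would lower that group's accuracy by about six percentage points, and twelve would lower it by fifteen. That would fairly describe the combined swab and panel workflow, but could create or exaggerate an apparent weakness of the panel itself.

The procedure therefore needs one amendment before it is run. Test the 25 S. maltophilia isolates, coded among other isolates to preserve blinding, with both OxiSticks and the oxidase method specified in the panel instructions, observing each reading time. Where the results differ, reinterpret the same panel reactions using the specified method's result, and report mismatches that disappear as swab-related discrepancies rather than panel errors.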